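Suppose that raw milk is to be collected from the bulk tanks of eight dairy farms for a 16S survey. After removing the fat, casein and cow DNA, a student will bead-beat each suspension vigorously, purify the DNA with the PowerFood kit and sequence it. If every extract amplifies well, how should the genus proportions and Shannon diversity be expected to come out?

Expect smaller Staphylococcus and Streptococcus shares, and lower Shannon diversity, than enzymes, heating and shorter beating would together give. Amplicon yields are similar either way, so good amplification hides the difference.

Begin with the complete combination: lysozyme plus mutanolysin (30 minutes, 37 °C), proteinase K (30 minutes, 55 °C), heating (10 minutes, 70 °C), beads, then the column. Results differ between labs, so extract your milk with and without enzymes. Harder beating need not improve accuracy. Try gentle and hard settings on a whole-cell mock community containing both genera, Gram-negatives and Corynebacterium, and adopt whichever best reproduces its known composition.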